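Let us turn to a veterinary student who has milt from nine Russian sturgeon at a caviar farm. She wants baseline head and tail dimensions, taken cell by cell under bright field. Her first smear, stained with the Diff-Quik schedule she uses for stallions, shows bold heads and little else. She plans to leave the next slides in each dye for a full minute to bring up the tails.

Those bold heads belong to Russian sturgeon, so they are probably already swollen. In this species Diff-Quik enlarges heads despite fixation. A full minute worsens that while tails stay faint, and very brief dips leave tails barely visible. Plain eosin swells heads too.

She should switch to Spermac: fix for 5 minutes, dry at 37 °C for 15, then stain for 1 minute apiece in A, B and C, rinsing each off with tap water. Because the evidence is modest, she should first confirm slender heads about 8 µm long and tails just over 50 µm.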